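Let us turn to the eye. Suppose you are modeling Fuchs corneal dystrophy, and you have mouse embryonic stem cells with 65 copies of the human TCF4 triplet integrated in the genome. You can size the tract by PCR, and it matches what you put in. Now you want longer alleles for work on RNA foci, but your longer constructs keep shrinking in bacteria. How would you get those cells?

Many people would reach for a Cas9 nickase, since it spares the flanks and expands the C9orf72 hexanucleotide repeat. The flaw is assuming that all motifs respond alike. At the TCF4 and FXN triplets, nicking may give you no expansions at all, and nobody knows why. What works there is one adjacent double-strand break from wild-type Cas9.

Expect a few percent of clones to expand. At a long FXN tract, that means gains of roughly 100–240 copies, with most other clones unchanged. You will have to measure the gains at your much shorter tract.

First, find a guide that cuts unique sequence about 15 bp from the repeat. Side can matter, so pilot one on each side if possible. Second, mix about 120 pmol of wild-type protein with 230 pmol of guide, let the complex form, and electroporate two million cells. You need no donor and no drug. Subclone some untreated cells too, so that you can see spontaneous changes. Third, put the cells on feeders, switch to gelatin two days later, and pick on day ten.

How many should you pick? Plan on 200–300. If the expansion frequency is p, then ln(0.05)/ln(1−p) colonies give you a 95% chance of at least one. That is about a hundred at 3%.

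Next, amplify across the tract with parental DNA alongside. An empty lane could be a lost primer site, so don't celebrate it. Take the larger bands to long-read sequencing for length, purity and mosaicism. Finally, sequence both flanks, expecting small indels. Save cut siblings that did not expand as your controls, and reread the guide site before cutting again.

I should warn you that the evidence is slim, other labs have had mixed results, and a nick elsewhere might work. Let your first plate tell you your own p, and in another cell type, pilot both enzymes.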